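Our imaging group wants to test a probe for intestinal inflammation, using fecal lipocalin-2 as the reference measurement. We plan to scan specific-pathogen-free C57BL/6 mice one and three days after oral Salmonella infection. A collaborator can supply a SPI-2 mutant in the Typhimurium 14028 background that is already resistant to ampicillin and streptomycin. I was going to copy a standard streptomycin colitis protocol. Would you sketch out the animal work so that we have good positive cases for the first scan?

I would start with ampicillin in place of streptomycin. Your first scan needs colitis within 24 hours, and that is where streptomycin can fail with a SPI-2 mutant. The bacteria grow to high density and still have their SPI-1 invasion genes, yet the gut can remain nearly uninflamed. A good probe would then give a dark image and look like a failure.

With SPI-2-deficient SL1344, ampicillin produces about 100-fold higher fecal lipocalin-2 on day one, plus more marked cecal damage and more even colonization through day four. Your 14028 mutant may benefit similarly. The day-one difference needs a resident microbiota, and it likely turns on which organisms each antibiotic spares rather than on the total spared.

Here is the plan.

1. Confirm that the stock you receive grows on ampicillin. Drug remaining in the gut could inhibit a sensitive strain.
2. Dose each mouse once by oral gavage with 20 mg ampicillin sodium salt dissolved in 50 µL sterile water. Treat the uninfected imaging controls identically, so that the groups differ only in infection.
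3. Just before infection, collect a pellet from each animal to establish its starting lipocalin-2.
4. At 24 hours after the antibiotic, give 5 × 10^7 CFU by gavage.
5. On each scan day, measure lipocalin-2 and CFU in fresh feces. The counts show that the infection took, while lipocalin-2 shows whether there is inflammation to image.
6. Compare your day-one values with the SL1344 benchmarks of roughly 10^9 CFU/g and 10,000 ng/g. Use 200 ng/g as the working boundary for calling a mouse inflamed.

Should you find heavy shedding with low lipocalin-2, revisit the pretreatment before blaming the probe or deciding that this mutant cannot cause colitis. Put your first cohort on ampicillin, and count as positive cases only those mice whose lipocalin-2 is well over the boundary.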